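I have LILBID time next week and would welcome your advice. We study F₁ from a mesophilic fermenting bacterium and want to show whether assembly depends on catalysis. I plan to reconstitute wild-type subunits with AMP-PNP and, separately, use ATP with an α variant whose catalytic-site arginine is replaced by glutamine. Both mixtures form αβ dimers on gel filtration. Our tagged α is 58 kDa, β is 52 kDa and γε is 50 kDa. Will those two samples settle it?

Add wild-type reactions with ADP, ATPγS, ATP and no nucleotide, and judge ring completion in each sample individually. Your two treatments both disturb the nucleotide site, and entry of the third αβ pair seems less tolerant of that than earlier steps. Both could end at α₂β₂γε and appear to confirm a need for catalysis that does not exist. Your dimers cannot settle this.

Combine α, β and γε at 3:3:1 and leave them for an hour at 4 °C with 2 mM MgCl₂ and 2 mM of the relevant nucleotide. Maintain those additives in the ammonium acetate buffer and desorb gently.

One, two and three pairs on γε will weigh 160, 270 and 380 kDa. Mark charges one to five, along with the forms lacking ε. Trust a missing 380 kDa species only when wild type with ATP shows it at the same settings, and cross-check by gel filtration, since a fragile ring could escape detection.

If ADP reaches 380 kDa, assembly does not require catalysis. Experience elsewhere is uneven, so let this comparison establish how your enzyme behaves.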